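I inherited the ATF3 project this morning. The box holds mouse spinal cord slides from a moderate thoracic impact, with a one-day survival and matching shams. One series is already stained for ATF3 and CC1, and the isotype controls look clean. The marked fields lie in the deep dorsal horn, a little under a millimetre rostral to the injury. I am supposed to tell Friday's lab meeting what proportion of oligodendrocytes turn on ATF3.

What catches my eye is that these fields are grey matter beside a day-old contusion. Neurons there can become CC1-positive, and injured neurons are well known to express ATF3. Neither control helps me, since shams lack the altered labelling and an isotype says nothing about cell identity.

My raw proportion would be f × N + (1 − f) × O, with f the neuronal fraction of CC1 cells, N their ATF3 rate and O the true oligodendrocyte rate. The evidence is too slight to tell me f. I will estimate it from NeuN, CC1 and ATF3 co-staining in both groups at matched levels. Because NeuN may weaken, I will also note large cells with large, pale nuclei.

Above all, I need SOX10 with CC1 to measure O in each mouse and test whether it rises. I will tally neurons separately, and also white matter, where CC1 still works.

If the stains are unfinished on Friday, I will call the dorsal horn cells unidentified and possibly neurons.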